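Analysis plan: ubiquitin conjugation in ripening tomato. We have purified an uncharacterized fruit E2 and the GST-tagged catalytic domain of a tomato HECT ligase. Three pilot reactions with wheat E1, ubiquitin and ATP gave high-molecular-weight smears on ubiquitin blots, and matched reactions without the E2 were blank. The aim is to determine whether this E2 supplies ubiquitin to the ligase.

Omission will not count as evidence of transfer, because limited evidence indicates that even an unchargeable E2 can elicit a smear from a truncated HECT ligase. We will require two results. First, without ligase, the E2 must form an adduct about 8.5 kDa larger that disappears on reduction. Second, its folded catalytic cysteine-to-alanine mutant, at equal concentration, must give no smear. If both forms give smears, transfer remains unresolved. Should the E2 prove Ubc13-like, we will charge it without its variant partner, assay ligation with and without that partner, and score monoubiquitination and free chains too.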